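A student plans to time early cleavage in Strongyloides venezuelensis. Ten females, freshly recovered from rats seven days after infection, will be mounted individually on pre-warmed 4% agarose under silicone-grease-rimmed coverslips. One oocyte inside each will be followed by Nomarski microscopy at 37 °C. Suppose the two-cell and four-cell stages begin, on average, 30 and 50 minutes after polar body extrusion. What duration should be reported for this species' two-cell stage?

Let's draw the timeline, with polar body extrusion at zero, two cells at 30 minutes and four cells at 50. The two-cell stage occupies the 20 minutes between the last two marks. If that number proved wrong although the worms looked healthy and the stage read 37 °C, where would we look?

We would first go back to the sealed mount, because the mother uses oxygen and a shortage could slow cleavage without spoiling the image. As a rough estimate, a pad of a few tens of microlitres holds several nanomoles of oxygen, while a worm this small uses perhaps a few to ten picomoles a minute. That is hours of supply for about an hour of observation. The worm is also very slender, and silicone passes oxygen, so serious depletion is unlikely with one female per slide.

Next we would ask whether the embryo was really at 37 °C, since an unheated immersion objective can cool the specimen without the stage sensor noticing. A few degrees could add several minutes. However, the pads are pre-warmed, observation is at host temperature, and nothing described suggests such a gradient.

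Finally, could removal from the rat have changed the timing? A female will eventually deteriorate on agarose, but early cleavage runs on supplies already in the oocyte. These females are fresh, and the interval ends within an hour of polar body extrusion. Substantial deterioration would tend to show as stalled or abnormal divisions, or longer intervals in embryos followed later after mounting, and we have no such indication.

None of these is likely to overturn the subtraction. We should report a mean two-cell stage of about 20 minutes, specifying that it was measured in embryos within freshly recovered parasitic females at 37 °C.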